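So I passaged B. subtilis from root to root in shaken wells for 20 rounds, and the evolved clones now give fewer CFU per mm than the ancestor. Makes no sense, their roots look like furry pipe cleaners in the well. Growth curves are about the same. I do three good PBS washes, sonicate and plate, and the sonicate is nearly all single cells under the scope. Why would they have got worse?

They probably haven't got worse. That fur suggests you've evolved a thick, loosely attached biofilm, and your three washes are stripping it off before you count. Root-to-root passage rewards whatever survives the transfer and reaches the next root, which needn't include withstanding washing. Clumps that break off may even help seed that root.

Photograph roots before washing, after washing and after sonication, and plate each fraction for both ancestor and evolved clones, dispersing the washes too. That separates the main possibilities:

- If the fur and CFU come off in the washes, give every strain the same two slow dips, or copy the handling you used during passaging. Even dips can shed biofilm, so treat root counts as minimums. Report loosely and firmly attached cells separately.
- If the fur survives sonication, the cells are staying on the root. Single cells in the sonicate rule out clumping but only show what was released. Bead beat or grind the root and plate that too.
- If the sonicate has plenty of cells but few colonies, sonication may be killing them, especially if they grow as long chains. Compare microscope counts with CFU over a short sonication time course on ice.

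Also measure spread, since that's what you selected for. Move at least six colonized seedlings per strain into fresh medium, each beside a sterile seedling. Shake at about 90 rpm for 48 hours, then gently rinse and count the new root. If the fur washes off, give this more weight than direct counts.

Should the summed fractions still be lower, the fur may be mostly matrix or dead cells, which live/dead staining will help show. Either way, the best fitness test is a 1:1 competition against a marked ancestor under your exact passage conditions for two or three transfers, with the markers swapped as a control.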